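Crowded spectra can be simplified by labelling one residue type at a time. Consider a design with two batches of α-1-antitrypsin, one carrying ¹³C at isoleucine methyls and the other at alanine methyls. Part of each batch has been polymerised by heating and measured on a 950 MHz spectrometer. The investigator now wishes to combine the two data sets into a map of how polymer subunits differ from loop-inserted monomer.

A difference map reflects its reference as much as its sample. Because this design needs two references, it is tempting to make both with Glu-C, which acts catalytically and gives good recovery. Yet Glu-C opens the loop at P5–P4, so the new strand in sheet A stops four residues early. Nearby methyl resonances, around the base of the sheet, move by as much as 0.3 ppm. Both labelling schemes could then point to the same false interface, and a higher field would only resolve the error more clearly.

Each reference should instead be cleaved at P1–P1′ by chymotrypsin. Grow enough protein to allow for a large fraction being trapped in covalent complex, and check the enzyme lot in a trial digest. Add roughly 100 nmol of bovine chymotrypsin for every 150 nmol of antitrypsin and hold at 37 °C overnight. Quench with a cocktail containing serine protease inhibitors. Load onto an anion exchange column in 20 mM Tris, pH 8.0, and apply a 0–1 M NaCl gradient. Use SDS-PAGE to reject fractions containing complex or uncleaved monomer. Mass spectrometry can verify which bond was broken.

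Next, exchange each reference into its polymer's buffer and measure the pair at the same temperature, preferably 328 K for narrower polymer lines. Assignments can still come from a separate, uniformly labelled Glu-C preparation, measured undeuterated near 321 K. Begin the transfer with peaks agreeing to 0.05 ppm in ¹H, and require a structural reason for larger jumps. Finally, compute Δδ = √[ΔδH² + (ΔδC/4)²] and display both sets on one structure.

Spare protein permits a direct check, because differences seen only against a Glu-C reference arise from strand length. Expect near coincidence with the chymotrypsin reference for small heat-induced polymers. This defines their subunit conformation without proving a linkage, and denaturant-induced polymers may behave differently.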